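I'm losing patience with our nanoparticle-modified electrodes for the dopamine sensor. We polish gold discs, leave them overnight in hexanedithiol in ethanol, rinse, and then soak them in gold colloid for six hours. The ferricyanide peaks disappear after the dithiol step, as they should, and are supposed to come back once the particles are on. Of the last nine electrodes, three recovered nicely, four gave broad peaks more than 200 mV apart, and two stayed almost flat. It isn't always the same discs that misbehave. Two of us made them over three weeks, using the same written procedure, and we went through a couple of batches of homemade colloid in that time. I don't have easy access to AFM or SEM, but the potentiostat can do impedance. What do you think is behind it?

My best bet is a variable dithiol layer. Overnight in aerated ethanol, dithiols can form disulfide-linked multilayers, which block ferricyanide but keep particles too far from the electrode to restore it. I'd tackle the causes in this order:

1. To limit oxidation, use fresh 1 mM dithiol in degassed ethanol for 2 to 3 hours, sealed and dark. Rinse thoroughly with ethanol, then water, and transfer straight into colloid.
2. The colloid may vary with batch or age. Use one batch, refrigerate it, and check its pH and spectrum before use. A broadened or red-shifted peak suggests aggregation.
3. Polishing may leave residues. Follow it with sonication and cycling in 0.5 M sulfuric acid until the gold oxide reduction peak is stable.

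To separate these, clean all the discs and compare old and new dithiol procedures against two colloid batches, ideally in duplicate. Measure impedance in equimolar ferri/ferrocyanide before and after the particles. Unusually high charge-transfer resistance beforehand in the eventual failures implicates the layer, while failures that follow one batch implicate the colloid.

For a quicker clue, give a failed electrode 30 minutes in 10 mM neutral TCEP, rinse, and return it to the same colloid. Recovery points to disulfides.

If the scatter persists, cysteamine binds citrate gold reliably, although you lose the blocking step as a check.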